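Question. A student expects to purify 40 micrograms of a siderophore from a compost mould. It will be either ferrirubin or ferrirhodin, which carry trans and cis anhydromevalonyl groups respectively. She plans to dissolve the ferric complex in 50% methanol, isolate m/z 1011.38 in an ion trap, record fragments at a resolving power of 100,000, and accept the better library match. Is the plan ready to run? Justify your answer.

Model answer. The plan chooses between isomers by ranking spectral matches. A search will rank one first even when the references barely differ, so the species being fragmented must be one for which the alternatives give distinct products. High resolution cannot ensure that.

The selected ion contains iron, and the two ferric complexes fragment similarly. Small variations between runs could decide the ranking, and she could report the wrong geometry with an excellent score.

She should therefore add an iron-removal step, since the free ligands are known to fragment differently, by an unexplained mechanism. Testing a portion first, she should heat with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform and desalt the aqueous phase on C18. She should then fragment [M+H]⁺ at 958.47, using about 35% normalized collision energy.

Trans is indicated by strong expulsion of internal hydroxyornithine (130.074 Da), giving 828.399 with three acyl groups still attached. Cis is indicated by dominant successive acyl losses of 112.052 Da. A small peak at 828.410 represents loss of acyl plus water and must not be scored as trans.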